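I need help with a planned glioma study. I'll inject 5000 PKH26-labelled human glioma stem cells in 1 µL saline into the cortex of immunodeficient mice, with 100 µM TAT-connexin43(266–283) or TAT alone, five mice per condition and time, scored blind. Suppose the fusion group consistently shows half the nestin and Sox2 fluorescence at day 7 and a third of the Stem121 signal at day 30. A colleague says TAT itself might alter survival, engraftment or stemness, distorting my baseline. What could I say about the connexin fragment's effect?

The comparison turns on what differs between the two injections. Both contain the same number of labelled cells, the same volume and 100 µM of a TAT-bearing peptide. A cationic carrier at that concentration could affect membranes or engraftment, but any shared effect is present in both groups. Untreated cells would reveal that effect, but are unnecessary for asking what adding the fragment does.

The cancellation could be imperfect, because cargo can alter uptake and stability. To explain the result without an inhibitory fusion, however, free TAT would have to double stem-marker signal and triple later graft signal, while losing that activity when fused. Nothing here suggests so large a stimulation from one rapidly diluted, degradable dose. Nonspecific toxicity of the longer peptide is a separate possibility, which a scrambled fusion would address if strict sequence specificity is to be claimed.

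The groups may also differ in cell number by day 7. If nestin and Sox2 are summed over the graft, halving the surviving cells could halve both signals. Measuring intensity per identified human cell distinguishes this from loss of stemness, with PKH26 serving only as a guide because it dilutes and can transfer to host cells.

The supported statement is that, relative to TAT alone, the connexin43 fusion roughly halves nestin and Sox2 signal at day 7 and reduces human graft burden, measured by Stem121, by about two-thirds at day 30. The carrier concern does not undermine this. Reduced stemness can be claimed if the early decrease holds per cell, while the later reduction may reflect survival, engraftment or growth.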